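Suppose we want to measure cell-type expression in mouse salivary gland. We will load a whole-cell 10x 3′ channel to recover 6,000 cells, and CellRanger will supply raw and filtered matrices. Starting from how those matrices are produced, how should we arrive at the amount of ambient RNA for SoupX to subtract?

Droplets yield barcodes, CellRanger labels some as cells, and SoupX estimates contamination from those. The subtraction therefore depends on the labelling. In some tissues, surplus low-UMI calls raise the estimate, which is reason to test this gland.

To isolate that dependence, vary only the barcode list, comparing default calls with top-ranked sets near 6,000. Excluded barcodes could be real cells, so inspect their markers too. If estimates descend to a plateau and no distinct markers appear, first try `--force-cells=7200`, which allows 20% headroom. Keep the low-UMI peak visible, then remove it at this library's trough.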